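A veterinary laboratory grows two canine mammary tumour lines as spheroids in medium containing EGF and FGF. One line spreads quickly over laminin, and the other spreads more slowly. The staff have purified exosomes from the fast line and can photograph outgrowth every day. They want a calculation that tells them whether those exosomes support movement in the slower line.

Most people would first subtract control outgrowth from outgrowth with added exosomes. Consider, though, what generates that difference.

Write area, normalised to time zero, as f(g + s + x), where g represents growth factors, s the recipient's own exosomes, and x the added ones. If f plateaus and g + s already reaches that plateau, even active exosomes change nothing. Lowering s to a remainder r can make room for a response. This gives four conditions:

- Vehicle with liposomes gives A = f(g + s).
- Vehicle with exosomes gives B = f(g + s + x).
- GW4869 with liposomes gives C = f(g + r).
- GW4869 with exosomes gives D = f(g + r + x).

Thus D − C can be positive while B − A is zero, so run all four from the outset with matched DMSO. Try 10–20 µM GW4869 throughout, verifying viability and reduced release per cell. Supply 10 µg/mL exosomal protein at plating and every 48 hours. Test D − C, then (D − C) − (B − A), across independent experiments.

The plateau is an unproven model, and rescue demonstrates activity only under reduced secretion. Check the drug's effect with RAB27A knockdown.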